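What does an unchanged total rule out? In a stained biofilm well, bacteria respiring without oxygen may thicken the bottom film considerably. Yet when a heavy ring at the air surface is dissolved along with it, the reading hardly shifts.

A steady average size likewise cannot clear a drug nanosuspension of crystal growth. Light scattering reports the prevailing fine particles, and can miss a few large needles that microscopy reveals. Either measurement can overlook a marked change in a minor fraction.

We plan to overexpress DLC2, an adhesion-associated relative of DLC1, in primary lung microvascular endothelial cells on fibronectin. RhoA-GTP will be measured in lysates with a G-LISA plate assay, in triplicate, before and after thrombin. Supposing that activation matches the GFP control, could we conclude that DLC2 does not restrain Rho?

The assay sums all locations, while the regulator favours one. Unresponsive material pushes any such sum toward no effect. Rho at the cell's underside would be the bottom film, and Rho elsewhere the ring, so we might dismiss an effective inhibitor. We could conclude only that total activation was not detectably reduced.

In primary endothelium, DLC1 can prevent basal activation by thrombin although pull-downs show no loss of RhoA-GTP. For DLC2 and G-LISA this is a suspicion, to be checked directly.

1. Pair dT-2xrGBD, which is recruited to endogenous active Rho, with GFP, DLC2 or its catalytically dead mutant.
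2. View the basal membrane by total internal reflection fluorescence (TIRF), with focus locked.
3. Record a 3-minute baseline, add thrombin, and compare fold changes 2 minutes later.
4. Accept local inhibition if DLC2 flattens the response while both controls rise and bulk activation persists.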